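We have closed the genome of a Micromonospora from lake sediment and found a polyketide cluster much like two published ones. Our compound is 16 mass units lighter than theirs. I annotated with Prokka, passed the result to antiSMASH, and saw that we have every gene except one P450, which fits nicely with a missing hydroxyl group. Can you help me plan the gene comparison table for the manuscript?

First establish that the P450 is missing from the DNA. Prokka's defaults remove coding sequences that overlap RNA predictions, even a weak antisense tRNA, and antiSMASH does not call genes afresh on annotated records. Such an omission would fit your chemistry just as neatly.

1. Most importantly, repeat the analysis from unannotated sequence: `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir fresh genome.fasta`.
2. Treat both published clusters' DNA likewise, retaining their curated gene names.
3. Assign rows by protein similarity and gene order, then add your locus tags by coordinates and strand.
4. Search your genome with the relatives' P450 using tblastn, and examine its expected position. If a lone tRNA occupies the gap, see whether Prokka with `--cdsrnaolap` restores the gene.
5. Report each gene as present, present with an annotation conflict, disrupted, absent, or unresolved for lack of sequence.

The frequency of this error is unknown, and your absence may be real. If a full-length P450 turns up, its activity will need testing before you explain the mass difference.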